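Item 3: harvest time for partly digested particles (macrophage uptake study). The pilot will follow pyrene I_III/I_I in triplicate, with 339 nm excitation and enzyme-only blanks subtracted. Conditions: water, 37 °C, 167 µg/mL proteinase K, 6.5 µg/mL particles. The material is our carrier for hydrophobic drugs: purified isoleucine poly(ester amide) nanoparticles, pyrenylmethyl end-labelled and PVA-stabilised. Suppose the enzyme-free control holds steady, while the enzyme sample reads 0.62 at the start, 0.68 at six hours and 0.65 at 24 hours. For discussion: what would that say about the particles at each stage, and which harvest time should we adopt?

The starting value of 0.62 is already close to what free pyrene gives in water, although these particles should be intact. Digestion that exposed a buried probe would be expected to lower I_III/I_I. Here it rises by 0.06 and then falls by 0.03, which triplicates may or may not resolve.

Suppose the changes are reproducible. It is tempting to read them as intact particles, then loosened particles with hydrophobic pockets at six hours, then breakdown at 24. What else would give that curve? Proteinase K outweighs the particles about 26-fold, so enzyme binding to exposed labels could change their surroundings without cutting anything. Cleaved, labelled fragments could also associate with protein, PVA or one another. The steady control argues against spontaneous change and instrument drift, and the blank removes the enzyme's own signal, but neither accounts for these interactions.

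Would a flat trace have meant no digestion? It would not. The probe is a substituted pyrene, and substitution breaks the symmetry that makes the parent molecule's band ratio so sensitive to polarity. The usual scale therefore transfers poorly, and 0.62 cannot even establish that the label starts out wet. The label also reports only on chain ends. Particles eroding from the surface could lose much of their mass while the remaining labels saw the same environment.

Thus the first reading is a baseline, and the later two could each come from nearly intact, partly digested or largely dissolved material. More replicates or time points would sharpen the curve without separating those cases. For macrophage uptake, what matters is that particles remain and have measurably lost polymer.

We should adopt no harvest time from these ratios. Instead, run the pilot at the same concentrations, scaled up in volume, stop aliquots with PMSF at zero, two, six and 24 hours, and quantify the polymer remaining in pelleted particles by size-exclusion chromatography against the enzyme-free control. Harvest at the earliest time showing clear loss with a substantial particle fraction remaining, sampling earlier if digestion overshoots and later if it has barely begun.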